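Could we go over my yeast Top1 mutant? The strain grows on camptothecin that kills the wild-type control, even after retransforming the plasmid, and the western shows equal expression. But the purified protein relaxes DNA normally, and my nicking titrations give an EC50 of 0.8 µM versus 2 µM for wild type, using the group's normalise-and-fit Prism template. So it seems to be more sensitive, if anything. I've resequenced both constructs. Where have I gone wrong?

My best bet is the Prism template. Normalising each curve to its own maximum hides how much DNA gets cleaved. A mutant that plateaus at 5% nicked can have a lower EC50 than a wild type reaching 50%, yet trap far fewer complexes, and those are what kill the cell. Normal relaxation fits this perfectly well.

Go back to the raw intensities and plot nicked DNA as a percentage of each lane, subtracting the enzyme-only background. Fit with the top unconstrained and compare plateaus. If the mutant barely rises above background, its EC50 means little.

To confirm, run both proteins together at matched amounts and comparable relaxation activity, with 0 to 50 µM camptothecin and constant DMSO. Stop directly with SDS, digest with proteinase K, and run with 0.5 µg/mL ethidium bromide so that nicked and relaxed circles separate.

If the plateaus really match, the mutant's complexes may reverse faster. Add NaCl to 0.5 M after cleavage and sample from 15 seconds to ten minutes. If that also matches, check nuclear localisation and activity in yeast extracts, since an equal western doesn't show that the enzyme is working in the cell.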